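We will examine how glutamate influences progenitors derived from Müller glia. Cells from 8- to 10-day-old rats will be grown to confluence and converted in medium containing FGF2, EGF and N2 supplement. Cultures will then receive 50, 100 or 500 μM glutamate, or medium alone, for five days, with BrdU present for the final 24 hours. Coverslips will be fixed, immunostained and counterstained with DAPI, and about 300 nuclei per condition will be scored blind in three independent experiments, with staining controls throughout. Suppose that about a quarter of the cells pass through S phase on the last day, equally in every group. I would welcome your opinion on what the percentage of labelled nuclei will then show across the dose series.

I start from what gets marked. BrdU present for 24 hours labels any cell that replicates DNA in that window, so equal passage through S phase should give equal labelling unless something in the procedure treats the groups differently.

The medium could do more than feed the cells. Many base media contain some glutamate, glutamine breakdown can add more, and Müller-derived cells take it up, so the nominal doses may not be the true exposures. Glutamate at 500 μM could also stress cells by competing with cystine uptake. These matter for interpreting the biology, but S-phase entry is already taken to be equal. To distort the score, glutamate would have to remove labelled or unlabelled cells selectively during the final day, and I see little reason to expect that in cells so well equipped to clear it.

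Next I consider the staining. BrdU must be exposed by acid, heat or nuclease treatment, and harsh acid can weaken DAPI staining or lift cells, compromising the denominator. That would have to erase a sizeable share of nuclei, and do so differently by dose, to create a trend. With coverslips processed together and staining controls included, this is unlikely.

Finally, BrdU stays in the DNA, so a labelled cell that divides before fixation gives two labelled nuclei. If 25 of 100 starting cells were labelled and all divided, I would count 50 of 125, or 40%. That is a ceiling, since many will still be in S or G2, and the effect should be shared by all groups.

I expect a flat dose series, with roughly a quarter of nuclei labelled, perhaps somewhat more through division, in the control and at 50, 100 and 500 μM alike. Differences of a few percentage points would be ordinary counting scatter. The reading would be that glutamate did not detectably alter proliferation on the fifth day under these conditions.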